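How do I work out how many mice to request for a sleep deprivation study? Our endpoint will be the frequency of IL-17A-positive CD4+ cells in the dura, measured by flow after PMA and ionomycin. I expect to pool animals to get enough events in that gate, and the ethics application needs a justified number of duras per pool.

Those events come from cells that survive both digestion and stimulation. Mouse dura stimulated whole and then digested shows substantially better immune cell viability than stimulated suspensions, probably owing to the order, so budgeting around digesting first could waste animals.

Try both orders on a few matched duras with counting beads and unstimulated controls, including cells left in the medium. Choose whole stimulation if it yields more live CD4+ cells in absolute numbers without weakening cytokine signal. Then divide your required positive events by those acquired per dura with your chosen order, and round up for your pool size.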